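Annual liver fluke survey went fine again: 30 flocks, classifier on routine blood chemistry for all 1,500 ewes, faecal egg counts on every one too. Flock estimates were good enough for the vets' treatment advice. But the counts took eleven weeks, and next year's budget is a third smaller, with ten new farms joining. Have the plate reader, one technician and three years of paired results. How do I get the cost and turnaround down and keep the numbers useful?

Run the chemistry classifier on about 20 to 25 randomly chosen ewes per flock, and replace individual egg counts with two composites of ten ewes each, using equal weights of faeces. That means 80 sedimentations for 40 flocks, probably a week or two of work.

Test this first by resampling your three years of results, holding out whole farms and years, and seeing how often the treatment advice changes. Then try some real composites, since pooling can miss light infections.

Keep faecal testing in every flock. Diet or breed can shift blood chemistry and mimic a change in prevalence, and statistically re-estimating prevalence from the scores alone can magnify that error.

Keep individual samples refrigerated and count them where results disagree or sit near the treatment threshold. Give new farms priority, as the classifier is unproven there. If sedimentation remains the bottleneck, a coproantigen ELISA suits your plate reader and detects infection earlier, but price the kits first.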